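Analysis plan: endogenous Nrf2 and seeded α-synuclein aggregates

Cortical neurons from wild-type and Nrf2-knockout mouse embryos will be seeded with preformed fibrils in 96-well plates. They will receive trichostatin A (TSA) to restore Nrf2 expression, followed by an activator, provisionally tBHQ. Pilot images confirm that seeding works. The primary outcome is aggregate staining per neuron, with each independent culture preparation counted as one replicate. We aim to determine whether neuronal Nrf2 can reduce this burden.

The staining in each well will reflect both what Nrf2 does and whatever else the activator does to the cell. From about 10 µM, tBHQ stresses neurons independently of Nrf2, and after TSA it can induce Nrf2 targets without reducing α-synuclein. Oxidative stress promotes aggregation and may offset the benefit. That explanation is unproven and a small tBHQ effect remains possible, but a null with this compound could not answer our question.

**Activator selection.** We will fix the compound before examining any treatment outcome. Separate astrocyte and astrocyte-free neuronal cultures will receive 8 hours of CDDO-TFEA at 5, 50 or 250 nM, or tBHQ at 1, 10 or 50 µM. Astrocyte Srxn1 qPCR will index activation, since neurons without TSA cannot respond. Neuronal Jun and survival at 24–48 hours will index harm. We will plot Jun against Srxn1, each relative to vehicle, and compare compounds at equal Srxn1. Only active doses without Jun induction or cell loss qualify. We anticipate selecting 250 nM CDDO-TFEA, subject to this check, since it too is electrophilic.

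**Main contrast.** TSA at 1 µM for 8 hours followed by activator for 24 hours will be compared with vehicle. A valid run requires increased Nrf2 mRNA after TSA, and increased Hmox1 and Nqo1 after both drugs. Replication will be planned around a reduction of roughly half. Attribution to Nrf2 requires the effect to be absent in knockouts, and neither drug should work alone.

**Secondary outcomes.** Phospho-Ser129 and Triton-insoluble α-synuclein should decline, while soluble monomer and synaptic protein should hold steady.

**Contingency.** Unchanged burden with elevated Jun will trigger a change of activator. Our drug-free fallback is about four days of dCas9-VP64 and MS2-p65 with three MS2-tagged Nrf2 promoter guides, in both genotypes.

**Scope.** Conclusions will cover short-term burden in embryonic cortical cultures, with no claims about degradation rate, dopaminergic neurons or animals.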